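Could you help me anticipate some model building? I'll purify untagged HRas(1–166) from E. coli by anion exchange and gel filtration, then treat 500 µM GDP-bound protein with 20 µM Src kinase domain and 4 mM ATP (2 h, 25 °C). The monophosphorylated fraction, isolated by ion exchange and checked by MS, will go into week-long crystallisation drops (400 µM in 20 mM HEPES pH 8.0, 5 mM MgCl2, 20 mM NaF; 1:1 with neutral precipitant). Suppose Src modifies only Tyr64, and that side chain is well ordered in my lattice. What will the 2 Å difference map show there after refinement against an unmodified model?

Let's start with what goes into the drop. We have separated the singly phosphorylated protein by charge and confirmed the extra 80 Da, and Tyr64 is the only site, so we begin near full occupancy. The question is whether the phosphate survives until we collect data.

Could it come off during the week? Phosphotyrosine hydrolyses far too slowly at pH 7 to 8, so we would need an enzyme. Src is often made alongside a tyrosine phosphatase, and fluoride would not reliably inhibit that class. However, a contaminant would have to allow phosphorylation, follow our product through ion exchange and then strip most of it to erase the density. Nothing here suggests that, and MS of a dissolved crystal would settle it if the peak were unexpectedly weak.

Could magnesium and fluoride give us a phosphate lookalike? Metal fluorides can mimic a phosphoryl group beside GDP, but Ras generally needs a GAP to stabilise magnesium fluoride, and we have added no beryllium. Such a species would also sit in the nucleotide pocket, so it would not explain density covalently continuous with Tyr64.

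Now we count what the model lacks: one phosphorus and three oxygens, about 40 electrons. On a well-ordered side chain, that is conspicuous at 2 Å even at somewhat reduced occupancy.

We should therefore see a strong positive Fo−Fc peak just beyond the Tyr64 hydroxyl oxygen, centred about 1.6 Å from it and off the ring axis, with a C–O–P angle near 120°. It should look rounded or roughly tetrahedral, with the three terminal oxygens appearing as bulges about 1.5 Å from the phosphorus. We remove any waters automatically placed there, replace the residue with phosphotyrosine (PTR) and refine from full occupancy, after which the difference peak should disappear.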